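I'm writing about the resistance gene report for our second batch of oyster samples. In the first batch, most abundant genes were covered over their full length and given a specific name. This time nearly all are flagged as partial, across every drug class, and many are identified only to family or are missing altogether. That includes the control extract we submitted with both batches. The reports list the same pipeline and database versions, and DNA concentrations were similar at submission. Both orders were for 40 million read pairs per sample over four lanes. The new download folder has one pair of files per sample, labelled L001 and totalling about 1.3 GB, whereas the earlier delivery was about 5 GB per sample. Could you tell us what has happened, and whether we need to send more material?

It looks as though you have received only one of the four lanes, and the report was run on that quarter of the data. You are unlikely to need to send more material.

The L001 label normally means lane 1, and 1.3 GB is almost exactly a quarter of 5 GB. With fewer reads, genes develop coverage gaps and are flagged as partial, the positions that distinguish close relatives are missed, and rarer genes drop out. The same change in your control extract points to the sequencing or data handling rather than the oysters.

To confirm, look for the input read count in the report or its quality summary, or count the lines in one decompressed R1 file and divide by four. I would expect about 10 million pairs instead of 40 million. Check the download portal for files labelled L002 to L004 too.

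Then ask the sequencing provider for read counts per sample and lane, quoting the file sizes and the control result. Most likely the other lanes exist and were missed during merging or transfer, in which case they should supply them with checksums and rerun the report on the combined reads. If only one lane was run, or the others failed, they should make up the ordered depth from the existing libraries. Ask them now to keep those libraries and any leftover DNA, as new material would be needed only if both have run out. Should the report show a full 40 million pairs going in, ask for the counts after trimming and oyster read removal to see where they were lost.

Hold off comparing the batches for now, because a missing gene in this report cannot be treated as absent. Once the control again gives about the same full length, named genes as before, you can go ahead.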